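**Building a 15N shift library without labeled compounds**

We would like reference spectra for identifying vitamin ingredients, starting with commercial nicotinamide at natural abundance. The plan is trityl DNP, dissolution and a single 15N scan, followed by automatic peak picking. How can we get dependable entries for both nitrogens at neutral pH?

Most people would dissolve in neutral D2O, but that can leave your entry with only the amide peak. In one lab's setup, even unlabeled nicotinamide loses its ring signal during neutral transfer, and a transfer magnet doesn't help. Water at pH 12–13 preserves it. Start there, neutralize at the spectrometer with a pretested HCl dose and scan immediately, allowing for a loss of around 80%. Experience elsewhere is mixed, so run a matched neutral transfer too. Take the ring shift from whichever route gives the stronger usable peak at confirmed neutral pH, and the amide shift from neutral D2O.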